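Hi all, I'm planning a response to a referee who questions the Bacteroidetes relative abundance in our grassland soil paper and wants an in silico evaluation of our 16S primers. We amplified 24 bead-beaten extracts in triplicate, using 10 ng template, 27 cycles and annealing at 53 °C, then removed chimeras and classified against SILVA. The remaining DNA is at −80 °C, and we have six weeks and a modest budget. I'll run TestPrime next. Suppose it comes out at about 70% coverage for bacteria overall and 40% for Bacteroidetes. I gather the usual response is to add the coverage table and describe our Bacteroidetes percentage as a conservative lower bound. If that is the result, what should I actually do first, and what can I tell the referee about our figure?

Coverage of 40% against 70% overall suggests that Bacteroidetes are undercounted, but a lower bound requires that they actually amplified less efficiently than the rest of this community. TestPrime counts database sequences, including many gut and marine lineages, without weighting them by abundance in these soils. The dominant grassland families could be almost fully matched or largely missed. If they are matched while other abundant soil groups are missed, the reported percentage could be too high.

The annealing conditions also matter. Very stringent annealing makes mismatches behave like exclusions, whereas permissive annealing lets many mismatched templates amplify at some cost in specificity. For typical 16S primers, 53 °C is fairly permissive, so a single internal mismatch may cost little, although one at the 3′ end can still matter greatly. Perfect-match coverage could therefore exaggerate the loss.

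The other steps do not settle the direction. Ten nanograms and 27 cycles are ordinary, triplicates reduce random variation without removing systematic bias, and chimera removal cannot restore missed taxa. Bead beating reduces lysis bias but guarantees no bound. Examining mismatches by family would help explain the table, but the existing reads cannot reveal the abundance of organisms that never amplified. That takes a measurement independent of the primers, which the frozen DNA allows.

The first step should be to send about six to eight extracts, spanning the study groups and reported range, for shotgun sequencing with a turnaround of about a month. Request enough depth for a few thousand 16S fragments each, classify those against the same SILVA release, and compare the Bacteroidetes fractions extract by extract. Give the referee the coverage table and this comparison, describing the figure as an amplicon-based relative abundance whose bias cannot be inferred from database coverage alone. Confidence is high that “conservative lower bound” is unsupported, while the direction and size of any error remain open until the comparison is back.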